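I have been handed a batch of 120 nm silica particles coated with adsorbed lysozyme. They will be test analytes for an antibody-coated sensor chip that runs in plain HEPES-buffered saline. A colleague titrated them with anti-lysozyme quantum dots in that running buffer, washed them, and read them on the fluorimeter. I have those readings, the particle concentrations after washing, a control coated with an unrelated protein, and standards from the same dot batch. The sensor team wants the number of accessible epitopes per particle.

The usual approach is to count bound probes at saturation in buffer, and its flaw is that the count may not carry over to another medium. In 50% serum or plasma, accessibility on adsorbed coatings can be ten to twenty times lower, even with the free target removed. Loosely associated proteins probably screen the surface.

That requires a protein-rich medium, though. This chip runs in plain saline buffer, and the titration used the same liquid. The data already describe the working conditions, so I will do the ordinary calculation.

First I will subtract the control at each probe concentration and confirm that the curve levels off. Then I will convert the plateau fluorescence to dots per millilitre using the standards, and divide by the particles per millilitre recovered after washing. With about one antibody per dot, that ratio estimates accessible epitopes per particle.

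I will report it as an approximate batch average in running buffer. It needs no serum experiment or correction factor.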